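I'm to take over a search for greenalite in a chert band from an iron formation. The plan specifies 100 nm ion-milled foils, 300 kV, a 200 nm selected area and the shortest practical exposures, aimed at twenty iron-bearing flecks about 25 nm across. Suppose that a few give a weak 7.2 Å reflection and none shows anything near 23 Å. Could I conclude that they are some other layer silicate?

I'd be arguing from a missing signal, when its source is under 1% of the sampled volume and the rest is strongly diffracting crystal. Faint features are easily lost in such company, and beams scattered successively by guest and host clutter what remains. My patterns would be mostly quartz, kept intact by those short exposures. I might reject greenalite that is really there, particularly if the tilt or beamstop were also unfavourable.

So I need the quartz silenced before an absence means much. It happens, for no known reason, to amorphize more quickly than enclosed greenalite at 200–300 kV. Starting with a fleck I can afford to lose, I'll take a reference pattern and leave an ordinary imaging beam over the whole selected area, never fully focused. When only a halo near 4 Å remains of the quartz, I'll turn the plate edge-on, irradiating again if that brings in fresh quartz. I'll set the camera length and beamstop to resolve spots 0.43 nm⁻¹ apart, and then judge several grains on whether the roughly 23 Å superlattice accompanies the 7.2 Å spacing.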